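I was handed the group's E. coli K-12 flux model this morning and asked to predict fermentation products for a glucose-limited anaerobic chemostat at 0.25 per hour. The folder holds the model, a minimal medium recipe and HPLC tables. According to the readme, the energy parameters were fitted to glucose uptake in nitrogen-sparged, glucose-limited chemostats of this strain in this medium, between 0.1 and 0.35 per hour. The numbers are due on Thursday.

A hurried swap to generic maintenance values would throw away a calibration made for exactly these conditions. I would need to replace them if they came from aerobic cultures. Fitted maintenance soaks up whatever ATP the model believes respiration supplies, and totals about 70 mmol/gDW/h in fast aerobic growth, against a nearly growth-independent 20 in fermentation. Carrying that across would exaggerate product formation.

These parameters, though, came from nitrogen-sparged chemostats. There was no respiratory ATP for the fit to absorb. The strain, medium and limitation all match my target, and 0.25 per hour lies inside the fitted range. I can use the model as it stands.

I will keep both maintenance terms, close oxygen uptake, fix growth at 0.25 per hour and minimize glucose uptake. Then I will read off acetate, ethanol and formate secretion. Maintenance estimates are not consistent from lab to lab, so I will compare those predictions with the HPLC rates at the neighbouring dilution rates before sending them on.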